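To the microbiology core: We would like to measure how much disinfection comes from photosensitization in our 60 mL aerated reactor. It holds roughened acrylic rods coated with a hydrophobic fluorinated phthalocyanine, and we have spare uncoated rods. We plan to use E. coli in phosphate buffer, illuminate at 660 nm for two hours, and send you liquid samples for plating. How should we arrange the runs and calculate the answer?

Reply: The spare rods look like a ready-made blank, but omitting the active ingredient also changes what the sample touches. A blank altered in this way can have an activity that the real sample lacks, and subtracting it takes away real signal. In bacterial binding assays, non-infectious virus particles stripped of their envelope protein can stick nonspecifically more than complete ones, probably through sugars, so specific capture is understated.

Your uncoated rods could mislead you similarly. Rough acrylic can remove about half the suspended cells in two hours, probably by adhesion, which would knock roughly 0.3 log off your result.

Although it is hydrophobic, this coating can nearly eliminate that loss, so please don't subtract it. The evidence covers just one strain, and we should measure yours. Send initial and final samples from coated and bare rods, each lit and dark, in triplicate, with packing, aeration and temperature matched. For each run we will calculate L = log10(initial/final), and then report [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]. If the dark coated loss is negligible and the bare runs agree, you can credit essentially the whole reduction to photosensitization.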